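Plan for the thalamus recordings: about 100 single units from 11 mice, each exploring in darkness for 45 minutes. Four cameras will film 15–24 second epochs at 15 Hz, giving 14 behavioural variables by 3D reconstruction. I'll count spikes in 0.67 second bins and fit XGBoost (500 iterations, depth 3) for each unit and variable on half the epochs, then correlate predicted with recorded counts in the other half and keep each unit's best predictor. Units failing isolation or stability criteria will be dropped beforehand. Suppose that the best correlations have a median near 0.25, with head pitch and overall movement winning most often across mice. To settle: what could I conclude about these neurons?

Let's start with what held-out testing was built for: independent examples, where the training data reveal nothing about the test data except a real relationship. Our neighbouring bins aren't independent, because both behaviour and firing persist. But we split whole epochs, so nearly all of that short-range dependence stays on one side of the split. XGBoost can overfit the training half, but that generally lowers its test score.

We also pick the best of 14 scores, which lifts the result above zero even without coupling. How far? As a rough estimate, the best of 14 independent null correlations sits 1.7 standard errors above zero, so reaching 0.25 would require only about 45 effectively independent test observations. Each epoch gives us about 30 bins, and head pitch and movement change over seconds. With a few dozen test epochs, we should have a few hundred effective observations, putting chance near 0.1, and lower if the variables are correlated. Selection therefore inflates our figure but is unlikely to create it.

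Could session-long drift bridge the two halves? It would have to dominate both firing and behaviour enough to produce this correlation in a typical unit. We have removed unstable units, and exploring mice repeatedly rear, dip, run and pause. The same rapidly varying predictors also win across animals. Drift is a weak explanation, and shifting spikes against behaviour, then repeating the fitting and selection, would measure the chance level.

So we can conclude that many of these thalamic neurons carry modest information about posture and movement in darkness, with pitch and overall movement the most useful of the variables measured. A correlation of 0.25 corresponds to about 6% of count variance. This establishes an association, leaving open whether it arrives through vestibular, proprioceptive, motor or arousal inputs, and which individual units are significantly coupled.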